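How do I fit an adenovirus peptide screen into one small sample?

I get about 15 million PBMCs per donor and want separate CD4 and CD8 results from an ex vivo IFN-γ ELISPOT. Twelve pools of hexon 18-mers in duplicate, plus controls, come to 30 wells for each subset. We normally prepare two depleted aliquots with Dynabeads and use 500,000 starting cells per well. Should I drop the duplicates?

Your spots come from T cells recognizing peptide on neighbouring cells. For CD8 cells, other CD8 cells are apparently sufficient neighbours. Even with beads attached and no presenting cells added, they give about the same counts as CD4-depleted PBMCs. Your usual preparation therefore discards a usable CD8 assay.

Keep the duplicates and put the entire sample through one anti-CD8 separation. Wash the bound cells twice and leave them on the beads. Clear the unbound cells on the magnet again and use them for CD4 wells. Resuspend each fraction in 3 ml and plate 100 µl, giving 30 wells apiece.

Add each peptide at 3.3 µg/ml for CD8 cells, whose responses to 18-mers fade at lower doses, but at 0.33 µg/ml for CD4 cells. Either using the high dose or selecting CD4 cells onto beads may leave you only a third of their spots.

Those losses are poorly established, as is sensitivity for weak CD8 responses. First titrate both fractions with matched DMSO, and run your old and new CD8 preparations side by side in known responders.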